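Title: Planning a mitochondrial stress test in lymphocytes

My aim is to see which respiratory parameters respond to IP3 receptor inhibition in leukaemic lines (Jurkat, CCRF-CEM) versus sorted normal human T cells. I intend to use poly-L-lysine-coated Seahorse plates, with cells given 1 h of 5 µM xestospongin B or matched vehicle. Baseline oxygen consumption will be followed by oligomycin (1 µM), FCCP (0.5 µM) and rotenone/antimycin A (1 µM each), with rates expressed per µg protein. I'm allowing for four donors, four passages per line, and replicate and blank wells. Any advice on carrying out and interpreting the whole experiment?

Signal size comes first. Roughly, 100,000 leukaemic cells consume 70–150 pmol oxygen per minute, whereas that many resting T cells consume 10–25, against background scatter of several pmol per minute. Proton leak in T cells could therefore vanish into noise. Conversely, the 96-well measuring chamber holds only about 450 pmol oxygen, replenished by diffusion, so crowded leukaemic wells can run short after FCCP. Different seeding densities resolve both problems.

Incomplete receptor blockade could also imitate selectivity. However, 5 µM xestospongin B in 180 µL supplies about 5 × 10^14 molecules, against perhaps 10^10 receptors, so target binding cannot exhaust it. An hour is ample for a lipophilic compound to enter such small cells, and the dose is in the usual working range. Inhibition may be partial, but false selectivity would require substantially different exposure or affinity among closely related cells, which is unlikely. Washout matters more, since the assay outlasts the pretreatment.

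FCCP has a narrow optimum, and 0.5 µM may not give maximal respiration in every cell type. A 20% shortfall in a maximum twice the basal rate removes 40% of the apparent spare capacity, so a short titration from 0.25 to 2 µM is worthwhile.

The design is sound. Start with about 100,000 leukaemic cells or 300,000 T cells per well, confirm the FCCP dose, keep inhibitor in the assay medium, and check attachment before measuring protein against coated blanks. Subtract the rotenone/antimycin rate, derive basal, ATP-linked, leak, maximal and spare respiration, and compare each with its own vehicle control, since protein per cell differs severalfold. The likeliest result is lower basal and maximal respiration in the leukaemic lines, consistent with reduced calcium supply to mitochondrial dehydrogenases, and a smaller change in T cells. That contrast would apply to resting T cells, as proliferating ones may respond more.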